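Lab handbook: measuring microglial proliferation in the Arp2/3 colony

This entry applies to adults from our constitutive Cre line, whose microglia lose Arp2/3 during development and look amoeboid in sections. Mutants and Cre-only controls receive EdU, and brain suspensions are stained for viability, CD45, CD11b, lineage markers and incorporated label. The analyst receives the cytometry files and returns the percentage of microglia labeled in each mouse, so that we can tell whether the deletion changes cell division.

Build the denominator from the CD45-low band, including microglia with weak CD11b. A CD11b-bright gate may measure division in only the less altered cells.

1. Keep live, single CD45-positive events negative for CD3, CD19, Ly6C and Ly6G. This removes the main blood lineages without relying on CD11b.
2. Position the CD45 boundary from the data. Amoeboid shape is no reason to raise it, because these mutants can remain CD45-low.
3. View all CD11b values beside a fluorescence-minus-one sample. Mutants can have a distinct dim population that a template drawn on controls would cut off.
4. If it is present, gate high and low cells separately and record low/(low + high). This shows how much each contributes.
5. Calculate 100 × (EdU-positive high + EdU-positive low)/(all high + all low). Also give each subset's percentage, since they need not divide equally.
6. Verify CD11b loss in sections, using IBA1 validated against PU.1 to find the cells. The split is documented in just one model, and intact tissue checks that ours is not a preparation artifact.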